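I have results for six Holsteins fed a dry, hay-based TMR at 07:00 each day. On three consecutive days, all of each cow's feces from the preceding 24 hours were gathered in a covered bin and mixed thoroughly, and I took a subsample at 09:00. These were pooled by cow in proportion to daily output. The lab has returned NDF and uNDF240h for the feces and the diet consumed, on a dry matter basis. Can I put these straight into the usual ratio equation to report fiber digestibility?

Yes, you can. Collection time matters when a sample represents a single defecation, because fecal uNDF240h in cows fed this way tends to run low 0–4 hours after feeding and high around 12 hours. Your subsamples came from a full day's mixed feces, so they already average over that cycle, and scooping them at 09:00 changes nothing.

For each cow, calculate NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. Report the mean of the six values and its standard error as apparent total-tract digestibility.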